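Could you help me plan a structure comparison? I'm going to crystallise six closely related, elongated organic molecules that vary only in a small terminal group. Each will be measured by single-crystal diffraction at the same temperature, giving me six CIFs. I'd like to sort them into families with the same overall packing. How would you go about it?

A rushed sort could put different packings in one family. Alternate molecules alone can earn XPac's 3-D verdict, and 15 long molecules can match in Mercury without leaving one double layer.

Compare cores in XPac and check that no molecule is omitted. Then view a 20-molecule Mercury overlay, permitting molecular differences, at 20% and 20°. Use 30 if it needs more reach. This pairing is serviceable for chalcones, but its performance on other scaffolds, and whether 30 always suffices, remain unsettled. Group crystals only when both matches are complete and superposition visibly continues past a double layer.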